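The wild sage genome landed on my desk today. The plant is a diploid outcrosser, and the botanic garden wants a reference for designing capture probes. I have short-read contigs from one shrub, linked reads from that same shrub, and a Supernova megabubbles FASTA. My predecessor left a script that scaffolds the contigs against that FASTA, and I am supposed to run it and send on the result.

What will the script actually put into the output? Its guide carries both parental versions of phased regions, and the scaffolder may copy both in. Having only one shrub doesn't prevent that, nor does starting with clean contigs. Many complete BUSCOs could end up falsely doubled, and we would reject good probe targets as multicopy.

My first job is therefore a pseudohap2 export, from which I'll keep a single pseudo-haplotype. An outcrosser could easily leave haplotigs even there. I need its BUSCO duplication, a depth profile to reveal regions at half coverage, and its length without scaffolds under 250 bp, set against this shrub's k-mer estimate. Matching a flow cytometry value wouldn't reassure me, because that includes unassembled repeats.

If the checks suggest allelic copies, I'll use Purge Haplotigs and redo them before scaffolding. Pairs at full depth may be real paralogs, so they stay. I have little basis for predicting the size of the effect in sage, so I'll run BUSCO on each input and on the final scaffolds.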